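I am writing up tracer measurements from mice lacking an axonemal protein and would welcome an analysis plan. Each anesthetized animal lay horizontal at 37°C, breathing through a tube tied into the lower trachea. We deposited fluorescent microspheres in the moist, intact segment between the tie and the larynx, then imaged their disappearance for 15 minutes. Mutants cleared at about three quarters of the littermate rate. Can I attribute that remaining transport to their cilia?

Your tube sits below the tracer, so breaths bypass the measured segment. When expired air crosses the deposit, it can conceal even complete immotility, and measurement immediately after euthanasia is needed. The extent of that masking varies among labs, so test it if you ever measure without the bypass.

Here, the ordinary interpretation holds. Calculate 100 × (1 − remaining signal/initial signal), fit each mouse's early slope, and report 100 × mutant slope/control slope with its uncertainty. Your mutants retain about three quarters of normal cilia-driven transport in that segment.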